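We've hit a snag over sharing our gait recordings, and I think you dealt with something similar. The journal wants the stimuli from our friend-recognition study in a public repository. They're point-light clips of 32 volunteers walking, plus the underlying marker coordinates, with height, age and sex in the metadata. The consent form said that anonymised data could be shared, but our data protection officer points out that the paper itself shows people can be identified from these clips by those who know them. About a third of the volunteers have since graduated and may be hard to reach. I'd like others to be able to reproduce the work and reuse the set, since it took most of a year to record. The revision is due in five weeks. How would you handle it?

I'd put the recordings under controlled access and make everything else public. Your officer is right that they aren't anonymous, so the consent doesn't clearly cover open release, and removing the metadata won't stop a friend recognising a walk.

Openly deposit the code, de-identified response data and recording protocol, which lets anyone reproduce the analyses. Place the clips and coordinates in a repository offering a DOI and a data use agreement that prohibits identification and redistribution. Band age and height, or drop them. Ask your officer and ethics committee this week to confirm in writing whether restricted sharing is permissible under the existing consent.

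At the same time, seek approval for a short re-consent form with separate options for open and restricted release, explaining that downloads can't be recalled. The alumni office may forward it to graduates. Allow two weeks, and release openly only those who opt in. If restricted sharing also needs fresh consent, share the consenting subset and add others later. A few synthetic or newly consented walkers would let people run the task meanwhile.

Write to the editor now with your proposed data availability statement, since journals generally allow privacy exceptions. You could say, "Because individuals can be recognised from their gait, recordings are available through [repository] under a data use agreement. Code and response data are openly available at [DOI]."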